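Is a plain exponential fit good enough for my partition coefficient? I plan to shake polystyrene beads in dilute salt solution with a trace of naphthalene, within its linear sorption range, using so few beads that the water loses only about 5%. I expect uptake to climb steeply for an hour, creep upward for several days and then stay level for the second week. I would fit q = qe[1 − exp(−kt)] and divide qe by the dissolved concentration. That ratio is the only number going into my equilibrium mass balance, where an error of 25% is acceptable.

Yes, use the fit you have in mind.

A steep start followed by a slow climb does cause trouble when you want a rate constant. An exponential forced through zero has to cover both timescales with one k, which often comes out about twice the slow-phase value and sometimes ten times it. Anyone comparing rates between plastics would need to refit, once with a free intercept and no origin point, and once with the early transient modelled explicitly.

You, however, only need the equilibrium ratio, and your second week of sampling will measure the plateau directly. When a curve nears its plateau, the ordinary fit gives a partition coefficient within roughly 10% of the transient model's. That is comfortably inside your tolerance, and it holds whether the early rise comes from diffusion within the beads or from quick surface binding.

Fit the curve, take qe, and calculate K = qe/Cw, where Cw is the dissolved concentration at equilibrium. Put that value into your mass balance.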